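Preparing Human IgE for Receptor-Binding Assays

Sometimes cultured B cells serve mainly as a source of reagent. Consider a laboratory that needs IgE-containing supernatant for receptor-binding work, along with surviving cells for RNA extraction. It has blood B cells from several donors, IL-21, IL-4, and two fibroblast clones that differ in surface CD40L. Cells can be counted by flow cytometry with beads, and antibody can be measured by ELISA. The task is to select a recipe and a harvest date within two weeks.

Combining generous IL-4 with the stronger clone seems efficient, but can give the poorest early growth. Although IgE switching needs IL-4, as little as 1 ng/mL can reduce viability in the presence of IL-21, and high CD40L magnifies the penalty.

Begin with the weaker clone in ample numbers, about 4,000 feeders and 1,000 B cells per well of a 96-well plate. Supply 10 ng/mL IL-21 and renew it at medium changes. Give IL-4 at seeding only, titrating from about 0.1 ng/mL, since higher doses buy IgE at the expense of cells. Then tune the factors together.

1. Set up every combination of IL-4 absent or present, weak or strong clone, and sparse or plentiful feeders. Replicate across donors and randomise well positions. The IL-4-free wells are essential, because they reveal a cost that all positive doses may share.
2. Record absolute live B-cell number, viability and IgE on each candidate harvest day. Strong feeders tend to delay secretion but may catch up or lead by days 11–14.
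3. Code each factor as −1 or +1, fit main effects and interactions for each response, and discard unsupported terms. With A for IL-4 and B for expression, the model is y = b0 + b1·A + b2·B + b12·A·B. Changing to the stronger clone shifts y by 2(b2 + b12·A), and a negative b12 signals antagonism.
4. Plot every well, coloured by factor level, and compare the clones within each IL-4 condition.
5. Refine the influential doses using a three-level Box–Behnken design with squared terms. Confirm the recipe in fresh donors before planning production.

These starting conditions rest on limited experience with non-irradiated feeders, and donor variation is poorly understood, so let your own plates decide the ranking. IL-4 may still be beneficial without IL-21 or with B-cell receptor stimulation.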